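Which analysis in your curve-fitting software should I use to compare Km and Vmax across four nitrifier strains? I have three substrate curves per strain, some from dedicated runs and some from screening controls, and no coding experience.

Use nonlinear regression with the Michaelis-Menten model, then one-way ANOVA. Neither needs coding.

- Enter substrate concentration as X and initial rate per unit protein as Y, and fit each curve separately, giving three Km and three Vmax values per strain.
- Compare log Km across strains by ANOVA with Tukey's test, then repeat for log Vmax. Report fold differences with 95% confidence intervals.
- Check that each curve approaches a plateau. If rates fall at high substrate, use the substrate inhibition model.

First check whether the screening controls contained DMSO. In ammonia-oxidizing bacteria, even 0.1% can lower both constants, and unequally between species, so matched solvent can still mimic a strain difference. This may not hold for your strains, so check with paired curves with and without solvent. Include those controls only if both constants agree within your tolerance, and pH and temperature match the dedicated runs. Otherwise, use solvent-free curves and top up to three independent cultures per strain.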